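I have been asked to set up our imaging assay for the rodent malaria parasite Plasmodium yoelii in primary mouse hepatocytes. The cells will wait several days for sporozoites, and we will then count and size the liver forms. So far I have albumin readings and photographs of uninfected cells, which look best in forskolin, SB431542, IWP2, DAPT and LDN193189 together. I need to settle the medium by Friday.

Albumin only tells me about the host. That blend keeps human hepatocytes differentiated, yet supports P. falciparum schizont numbers and size poorly, although IWP2, SB431542 and DAPT each help alone. So I cannot infer a mixture's value from either the cells or its ingredients.

P. yoelii may respond differently, so I will run my base medium against each compound singly and choose by parasite counts and areas, scored separately. Any mixture must then beat both the base and its best ingredient, on one hepatocyte preparation and sporozoite batch. I will repeat this three times.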